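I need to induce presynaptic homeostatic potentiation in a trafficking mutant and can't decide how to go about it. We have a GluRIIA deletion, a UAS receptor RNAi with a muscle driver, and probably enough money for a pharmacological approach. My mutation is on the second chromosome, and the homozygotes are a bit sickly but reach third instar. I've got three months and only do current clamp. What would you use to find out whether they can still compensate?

I'd use philanthotoxin-433. It induces potentiation in ten minutes, works in current clamp and needs no new genetics. GluRIIA is also on the second chromosome, so the deletion would mean making a recombinant, which could take half your time and give even sicker larvae.

- Make a stock of a few millimolar in water, freeze small aliquots and use it at 20 µM. Order now, as supply can be patchy.
- Pin the larva loosely, open the dorsal midline and apply toxin for ten minutes with the CNS and guts in place. Avoid stretching the body wall, which is the classic reason induction fails. Then finish dissecting, rinse and record promptly.
- Record from muscle 6 in A2 or A3, in HL3 with about 0.4 mM calcium and 10 mM magnesium. Accept cells more negative than -60 mV and above 5 MΩ, and collect 100 minis and 30 EPSPs.
- Interleave mutants and background-matched controls, each with toxin or vehicle, aiming for 10 to 12 junctions from at least six larvae per group.

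Get wild type working first. Minis should roughly halve while EPSPs stay near normal, so quantal content nearly doubles. If the mutant can't compensate, its EPSPs will fall in proportion to its minis. Express each genotype relative to its own vehicle baseline, correct for nonlinear summation and test the genotype by treatment interaction.

If baseline release is low in the mutant, repeat at a calcium level that brings it near wild type, since some apparent blocks depend on calcium. Confirm any failure over a deficiency or with a second allele. Raising homozygotes uncrowded, picked early against a GFP balancer, should give you healthier larvae.

The toxin only tests rapid induction, and some mutants pass that but fail to sustain compensation. For that question, or if you can't get toxin, use the RNAi, provided the driver and hairpin are off the second chromosome, and start those crosses now. Rear them at 25°C, since compensation can falter around 29 to 30°C even without your mutation. Use the driver with a neutral hairpin as the baseline in each background, because a muscle driver alone can shrink minis and raise quantal content. If the chromosomes don't suit, make the deletion recombinant as a follow-up.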